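A starter culture containing a nutrient can spoil a test of whether evolved bacteria need a particular mutation to live on that nutrient. With that mutation reversed, cells carrying fresh compensating changes probably multiply before testing begins, and a necessary mutation appears optional. Growth has replaced the intended subjects with ones relieved of their disadvantage.

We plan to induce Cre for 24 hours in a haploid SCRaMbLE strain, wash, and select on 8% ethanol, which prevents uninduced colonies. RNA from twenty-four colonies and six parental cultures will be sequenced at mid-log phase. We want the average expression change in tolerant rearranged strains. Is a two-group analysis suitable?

The label "rearranged" is being assigned from treatment history. The long induction acts as the starter culture, recombination damage is the disadvantage, and cells that evade Cre probably benefit. Including them would blur the effects of rearrangement, so real changes could be missed. The bacterial problem is eased by changing the nutrient, but here the burden is the experiment itself, and escapers must be selected against.

Absence of uninduced colonies cannot define the groups, since more than half of the induced ones may be unrearranged. Introduce a URA3/LEU2 inversion reporter bounded by wild-type loxP sites, which do not recombine with loxPsym, and demand leucine independence and ethanol tolerance on the same plate. Establish the rearranged fraction with PCR flanking loxPsym sites in random isolates, and sequence some negatives for missed events. Then run the two-group analysis, admitting only verified isolates to the rearranged group.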